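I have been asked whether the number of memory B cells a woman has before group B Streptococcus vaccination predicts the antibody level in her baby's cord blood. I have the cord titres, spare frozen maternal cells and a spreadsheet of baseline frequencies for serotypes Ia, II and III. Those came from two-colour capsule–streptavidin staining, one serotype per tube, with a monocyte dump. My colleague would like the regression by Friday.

These capsules are sialylated, and I see no Siglec block. My predictor may therefore include B cells holding polysaccharide through Siglecs, which neither the dump nor two colours would exclude. No general correction factor exists, so the regression must wait.

I will thaw the spare cells, pre-block with 10 µg/mL anti-Siglec-9, and stain all serotypes together using unique colour pairs. Only memory cells showing exactly their assigned pair will enter the model. Since the evidence is sparse, I will also run unblocked portions to check that blocking reduces cross-reactivity and spares single-serotype cells.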